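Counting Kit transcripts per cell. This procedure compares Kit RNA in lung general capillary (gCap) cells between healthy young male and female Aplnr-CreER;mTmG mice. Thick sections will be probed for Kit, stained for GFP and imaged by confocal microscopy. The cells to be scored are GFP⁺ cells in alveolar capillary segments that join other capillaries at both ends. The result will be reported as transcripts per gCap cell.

Each count comes from one labeled cell seen in place. Aplnr-CreER also labels some arterial and venous endothelium, which confuses attribution when cells are pooled without their locations. These cells all lie within the capillary mesh, so the usual reading holds.

1. Outline each cell by GFP, because the neighboring aerocytes are essentially unlabeled.
2. Count the spots inside each outline, since these represent that cell's transcripts.
3. Average by mouse, because animals are the replicates.
4. Compare the sexes and report Kit transcripts per gCap cell.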